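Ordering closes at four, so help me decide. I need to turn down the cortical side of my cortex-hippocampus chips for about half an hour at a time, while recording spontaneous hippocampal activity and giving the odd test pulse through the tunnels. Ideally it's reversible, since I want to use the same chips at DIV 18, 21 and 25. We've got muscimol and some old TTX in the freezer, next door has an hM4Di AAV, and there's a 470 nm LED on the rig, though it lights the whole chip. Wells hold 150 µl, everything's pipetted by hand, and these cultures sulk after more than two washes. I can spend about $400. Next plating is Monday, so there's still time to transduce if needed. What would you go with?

I'd order a ready-made AAV for the soma-targeted inhibitory opsin stGtACR2 and keep muscimol as the backup. It suits your 470 nm LED, reverses quickly and needs no washes, and lighting the whole chip is fine if only cortex expresses it. Choose a Cre-independent version with a CaMKII or synapsin promoter. A small aliquot may fit your budget, but confirm shipping, paperwork and delivery before four.

You don't need it by Monday, as transducing around DIV 3 to 5 leaves about two weeks for expression. Try 10,000 to 100,000 genomes per cell on the cortical side, keeping that fluid level lower. Earlier is better, because hippocampal axons that have crossed can pick up virus. Check for fluorescent hippocampal somata before recording.

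Around DIV 16, use a spare chip to find the lowest light level that keeps cortex quiet, starting near 0.05 mW/mm². Test the full half hour, since chloride shifts can weaken inhibition, and check that tunnel responses persist. Prolonged blue light can make ordinary medium toxic, so include an untransduced control and, if needed, introduce a photostable medium during routine feeds. Exclude the periods around light onset and offset, when you may see axonal spikes or rebound.

If the virus is too expensive, late or ineffective, use muscimol at about 2 to 5 µM. Adding 3 µl of 250 µM to 150 µl gives about 5 µM. Dose both cortical wells if there are two, and keep the hippocampal wells 30 to 50 µl fuller. Wash twice with warm conditioned medium saved from feeds, and expect slower, possibly incomplete recovery. CPP plus CNQX, 50 µM each on the cortical side, should also quiet the network while leaving its axons excitable, but may need more than two washes.

I'd skip hM4Di because its ligand still needs washing out and it can suppress release at the terminals you're testing. Skip TTX too. It washes out poorly and may reach the tunnel axons even with the hippocampal wells fuller, so your test pulses could fail while spontaneous hippocampal firing looks normal.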